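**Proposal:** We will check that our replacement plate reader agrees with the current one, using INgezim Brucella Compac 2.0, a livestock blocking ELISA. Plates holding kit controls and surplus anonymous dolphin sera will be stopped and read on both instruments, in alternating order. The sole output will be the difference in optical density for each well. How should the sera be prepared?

**Review:** A livestock inhibition test on another species gives me pause, since anything that hampers binding is scored as antibody. Dolphin sera do give false positives at 1:5 and 1:10, probably through nonspecific or cross-reactive blocking, which is why diagnostic work provisionally uses 1:20.

To mislead, however, that blocking has to be interpreted as an animal's exposure. You are comparing two measurements of the same well. A well that is pale for the wrong reason is equally pale in both machines, and no dolphin gets classified.

Prepare the sera just as the kit insert directs. Let the controls supply the light and dark ends of the range, and plot each well's difference against its mean.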